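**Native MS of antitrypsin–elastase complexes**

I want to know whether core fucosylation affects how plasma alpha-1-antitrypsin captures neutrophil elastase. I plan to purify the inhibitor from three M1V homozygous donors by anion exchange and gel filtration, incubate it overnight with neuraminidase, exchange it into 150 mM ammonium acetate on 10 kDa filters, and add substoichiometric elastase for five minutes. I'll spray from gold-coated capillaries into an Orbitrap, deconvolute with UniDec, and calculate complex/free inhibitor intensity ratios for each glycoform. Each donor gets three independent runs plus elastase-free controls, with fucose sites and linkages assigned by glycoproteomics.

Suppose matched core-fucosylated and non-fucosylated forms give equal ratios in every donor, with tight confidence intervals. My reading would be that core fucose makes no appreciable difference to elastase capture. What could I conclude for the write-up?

Equal ratios are informative only if the glycoforms competed for elastase in a state resembling the plasma protein. Limiting elastase sets up that competition, and the covalent complex should survive gentle spraying. Differences in ionisation caused by one fucose should largely cancel in matched ratios. Ammonium acetate and the filters are also unlikely to select between such similar forms.

Neuraminidase is more consequential. It simplifies the spectra, but it also strips roughly six or seven negative charges from each inhibitor and changes how the glycans lie against the protein. Elastase is strongly cationic, so those charges may influence its approach. Core fucose can shift glycan conformation, and any effect that depends on positioning sialylated antennae would disappear before the assay began. Every donor sample and control receives this treatment, so tight agreement cannot reveal the loss.

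Adding the enzyme presents another risk. At the micromolar concentrations typical of native MS, capture takes roughly milliseconds to tens of milliseconds, which is faster than pipette mixing. Elastase could consume nearly all the active inhibitor near the added droplet, regardless of glycoform, pushing the ratios towards equality. Waiting five minutes cannot restore competition because capture is effectively irreversible.

Mass assignment also needs care, since core and antennary fucose weigh the same and elastase carries its own fucosylated glycans. Glycoproteomics helps constrain these overlaps, although it cannot identify every intact molecule. Provided the forms really are matched as supposed, this is a lesser concern than the two steps that could erase a true difference.

The write-up can state with reasonable confidence that core fucosylation made no detectable difference to complex formation by desialylated antitrypsin under these conditions. Extending that to plasma antitrypsin carries a real risk of a false negative, although a hidden effect is far from certain. Before making the broader claim, repeat the comparison without neuraminidase, using matched sialylation states, and react the proteins at low nanomolar concentrations with rapid mixing before concentrating them for spraying.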